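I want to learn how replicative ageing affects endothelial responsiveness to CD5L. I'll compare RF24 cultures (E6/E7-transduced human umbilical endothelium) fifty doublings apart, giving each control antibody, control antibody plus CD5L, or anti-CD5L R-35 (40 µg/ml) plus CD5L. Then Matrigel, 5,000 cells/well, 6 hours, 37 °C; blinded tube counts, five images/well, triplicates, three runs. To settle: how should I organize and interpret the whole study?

Let's start with what fifty doublings does to these cells. Primary umbilical endothelium usually senesces after roughly 30 to 60 doublings, as shortening telomeres trigger arrest through p53 and Rb. In RF24, E6 removes p53 and E7 disables Rb, and the line divides indefinitely. After roughly two or three months of extra culture, we will have two immortal, proliferating populations. Any difference could reflect drift or clonal selection, and no difference would say little about ageing.

We might also worry that immortalization distorts CD5L signalling itself. It could shift the size of the response, but RF24 retains enough endothelial behaviour to be useful for testing CD5L and its blockade. Even perfectly normal signalling, though, would not give us an aged group.

Does the antibody run out? At 40 µg/ml we have about 270 nM IgG, against roughly 25 nM CD5L if we dose at 1 µg/ml, which is a comfortable excess. Six hours also allows only about 20% growth, so the assay mainly measures network assembly.

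As designed, then, the study can tell us only whether RF24 responsiveness is stable over prolonged culture. To study replicative ageing, we should use primary HUVECs from several donors, bank early cells, and passage the rest until growth slows markedly. We confirm ageing with reduced EdU incorporation, senescence-associated β-galactosidase and p16 or p21, then assay donor-matched early and late cells together at equal viable numbers. We keep your three treatments, with RF24 as an optional assay control. Within each age, CD5L plus control antibody versus control antibody alone gives responsiveness, and R-35 shows how much is blockable. The age-by-treatment interaction answers your question, provided the old cells still form enough tubes for a response to be measurable.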